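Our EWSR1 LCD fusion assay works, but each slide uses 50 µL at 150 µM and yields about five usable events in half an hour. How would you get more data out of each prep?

I'd shrink the chamber first. A 120 µm imaging spacer with small wells or a narrow tape channel takes 5 to 10 µL, giving you at least five times as many samples. Seal each against evaporation and induce droplets just before loading, because EWSR1 LCD slows as it ages.

Also count fusions at 75 and 40 µM in the same buffer. Some sticky domains stall as tiny, nonfusing droplets when concentrated. EWSR1 may not, but even an unchanged count saves protein.

Assuming you rely on chance collisions, coat with PEG-silane or Pluronic F-127 to keep droplets mobile. Record immediately, while they are settling, over the widest field your frame rate and resolution allow. Several ten-minute movies of fresh samples should beat one long one.

If encounters remain rare, try 15 to 20 µL in a 384-well glass-bottom plate, where the taller column delivers more droplets per area than a thin chamber. Dual optical traps, if available, can give an event every minute or two.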